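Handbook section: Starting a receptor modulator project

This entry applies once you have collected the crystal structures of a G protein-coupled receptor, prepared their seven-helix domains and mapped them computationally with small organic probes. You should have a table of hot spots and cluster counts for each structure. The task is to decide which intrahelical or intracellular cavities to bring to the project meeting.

1. Set aside the 16-cluster rule for soluble proteins, because GPCR sites scoring around 7 to 13 can bind potent modulators.
2. List the pockets holding each structure's three highest FTMap hot spots. Pockets compete for limited probes, so relative standing matters.
3. Add FTSite's three best sites, since each program catches some that the other overlooks.
4. Combine adjacent hot spots within a cavity and rerank before rejecting it, as its signal may be split. This step is only lightly supported.
5. Present anything passing in any structure as provisional, because mapping cannot prove binding.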